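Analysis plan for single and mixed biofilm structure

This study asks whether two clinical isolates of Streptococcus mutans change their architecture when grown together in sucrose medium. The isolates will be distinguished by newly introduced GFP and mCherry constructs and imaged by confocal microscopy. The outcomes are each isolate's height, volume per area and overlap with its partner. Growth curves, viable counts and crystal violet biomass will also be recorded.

Colors will be assigned only after both isolates have been built with both reporters and imaged singly against their unlabeled parents. An mCherry construct can induce aggregation in one isolate yet spare another, so a fixed assignment would confound isolate with label. Bulk measurements do not describe structure and will not count as validation. Because support for this artifact is sparse, neither reporter is excluded in advance.

Validation will comprise at least three independent experiments, with at least five stacks per sample, a common spectrally separate counterstain and fluorescent dextran. A strain fails if its lawn or aggregate form, coverage, aggregate size or thickness consistently departs from the parent's by more than replicate variation.

Only passing strains will enter mixtures or pooled estimates. If all pass, reciprocal mixtures will test whether arrangement tracks isolate identity. If no pair qualifies, the reporter or vector will be replaced.

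The primary analysis will compare each isolate in a 1:1 mixture with its identically labeled monoculture at equal total inoculum, using projections and side views.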